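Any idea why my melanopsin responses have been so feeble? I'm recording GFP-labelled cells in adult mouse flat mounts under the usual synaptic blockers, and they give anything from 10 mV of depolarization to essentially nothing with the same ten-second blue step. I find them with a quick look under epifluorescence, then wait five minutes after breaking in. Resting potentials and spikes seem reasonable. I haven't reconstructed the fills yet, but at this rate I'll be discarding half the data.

The likeliest explanation is a mixture of cell subtypes, made worse by the epifluorescence search. M1 cells respond strongly, while M2 and especially M4 to M6 cells may give only a few millivolts. With healthy resting potentials and spikes, I wouldn't discard them.

1. Image your fills first, particularly if you use an Opn4-Cre line, which labels the weaker types well. M1 dendrites stratify in the OFF layer, M2, M4 and M5 in the ON layer, and M3 and M6 in both. If amplitude follows subtype, simply analyse them separately.
2. If M1 cells are weak too, or responses decline across each piece, suspect light adaptation. Even a quick look can depress melanopsin for well over five minutes. Use two-photon targeting, or map cells with minimal light, dark-adapt for 20 to 30 minutes and patch under infrared.
3. Your five-minute wait may allow washout. Compare a cell-attached response with responses one and five minutes after break-in, and switch to perforated patch if they fade.
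4. The step may be too dim for weaker types. Measure it at the retina and try 480 nm at 14 log photons/cm²/s, with the bath at 32 to 34 °C.

Exclude cells only on recording quality, since selecting by response size would bias your sample towards M1 cells.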